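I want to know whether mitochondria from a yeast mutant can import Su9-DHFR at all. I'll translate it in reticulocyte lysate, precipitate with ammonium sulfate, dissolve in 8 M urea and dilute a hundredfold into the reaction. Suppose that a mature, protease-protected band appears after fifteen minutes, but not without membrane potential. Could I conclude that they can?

Urea damage to the organelles is the obvious worry, but your dilution leaves only 80 mM. More interesting is that you process the sample harshly before reading it, which can take away poorly secured components and shrink a signal. Clearing rice leaves for microscopy can similarly dim fluorescent cells, possibly through inadequate fixation, so that some go uncounted.

With strong presequences such as Su9, precipitation and urea can lower import, probably by detaching lysate targeting factors. That misleads when the conclusion rests on how much enters, or on seeing nothing. Yours rests on a positive answer to a yes-or-no question.

So yes, you could. Your band may be fainter than untreated lysate would give, but losing helpers cannot manufacture cleaved, protected protein that depends on membrane potential. Go ahead with the urea preparation as planned, and report such a band as evidence that the mutant mitochondria can import this precursor.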